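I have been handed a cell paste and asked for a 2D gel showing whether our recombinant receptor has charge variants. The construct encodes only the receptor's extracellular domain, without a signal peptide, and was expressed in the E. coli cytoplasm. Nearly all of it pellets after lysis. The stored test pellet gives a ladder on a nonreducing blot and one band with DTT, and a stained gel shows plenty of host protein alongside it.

The usual cleanup is a Triton X-100 wash, and its weakness is that it can make certain aggregates harder to dissolve. Disulfide-linked aggregates anchored in yeast membranes can grow in Triton until reducing urea buffer no longer takes them up, probably because their uncovered transmembrane segments stick together. With that material I would leave detergent out of the washes.

My construct, though, is just the extracellular domain, made in bacterial cytoplasm. It has no membrane anchor for Triton to uncover. These are ordinary inclusion bodies, and the ladder only tells me that I need reductant. The wash should do its normal job of removing lipids and some host membrane proteins.

So I will wash with 1% Triton, rinse out the detergent and salt, and mix the pellet for an hour at room temperature in 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. Then I will clarify, add ampholytes to 0.5% and focus as usual, blotting the gel to identify the receptor's spots.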